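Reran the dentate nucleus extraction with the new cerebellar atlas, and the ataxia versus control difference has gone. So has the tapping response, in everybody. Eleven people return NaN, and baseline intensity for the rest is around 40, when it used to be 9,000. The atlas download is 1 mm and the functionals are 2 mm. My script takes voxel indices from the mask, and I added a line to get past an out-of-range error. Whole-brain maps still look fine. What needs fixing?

Your script is almost certainly using 1 mm voxel indices on 2 mm images. That samples the wrong place, and a baseline of 40 suggests background outside the brain. The NaNs probably come from empty selections or missing values.

1. Remove the line that bypasses the error, and make the script stop unless mask and functional dimensions and affines match.
2. Check that the atlas uses your functionals' template. Cerebellar atlases often come in both SUIT and MNI versions.
3. Resample it onto the functional grid with nearest-neighbour interpolation, for example using nilearn's resample_to_img, then select the dentate labels.
4. Overlay the mask on each mean functional and re-extract. Baselines should return to the thousands. If NaNs remain, check cerebellar coverage and first-level masks, which can exclude the dark, iron-rich dentate.

Confirm that the tapping response is back before comparing groups.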